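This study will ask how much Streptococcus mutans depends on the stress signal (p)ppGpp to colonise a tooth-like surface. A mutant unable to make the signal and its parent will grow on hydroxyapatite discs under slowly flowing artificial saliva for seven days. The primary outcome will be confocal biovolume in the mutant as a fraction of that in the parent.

In three-day plastic flow cells, such mutants of several other species leave only residual aggregates after flushing. Counting residue could understate a defect, while removing it could exaggerate one, so we will test our discs.

We will film marked fields of both strains at growth flow, noting drifting cells, and collect z-stacks. Both will then receive an identical flush, much faster but sparing parental structures, before we reimage those fields. If the mutant-to-parent ratio barely moves, later runs will omit flushing. If it drops, both ratios will be reported as the primary outcome.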